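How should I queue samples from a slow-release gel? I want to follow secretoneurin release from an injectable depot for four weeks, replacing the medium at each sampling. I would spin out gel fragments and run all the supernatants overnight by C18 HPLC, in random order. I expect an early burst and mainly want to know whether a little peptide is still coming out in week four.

You could mistake residue from a burst sample for week-four release. An acidic 33-residue peptide, which describes secretoneurin too, reportedly carries into later C18 runs, especially with little or no protamine around. Even finishing at 98% acetonitrile reportedly fails to prevent it.

Use blanks to find out. If they contain peptide, a usable recipe, not shown to outperform alternatives, is 75 µg/mL protamine in every standard and every supernatant after separation. Check the blanks again afterwards. For your first night, queue late samples first and follow each concentrated injection with a blank.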